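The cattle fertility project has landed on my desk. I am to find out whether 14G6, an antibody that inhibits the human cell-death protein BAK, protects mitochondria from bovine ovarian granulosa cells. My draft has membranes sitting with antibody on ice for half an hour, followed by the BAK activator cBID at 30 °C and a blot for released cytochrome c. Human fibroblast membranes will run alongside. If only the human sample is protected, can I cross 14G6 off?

I can't on that evidence. In fibroblast membranes, 14G6 blocks human BAK after an ice pre-incubation but needs 30 °C to block mouse BAK efficiently. I don't know whether cattle follow the mouse pattern. If they do, I would discard a useful antibody while my human control looked perfect.

So I need matched pre-incubations on ice and at 30 °C, each with 0.1 mg/mL antibody for 30 minutes. Only then will I add cBID and assay everything together. Each temperature gets human membranes, plus tubes lacking antibody, cBID or both. I will score protection against the antibody-free tube from the same temperature.

If warmth alone releases cytochrome c, I will repeat with a cooler or shorter step. Equally good protection means I stay with ice. Clearly better protection after warming means I switch and report the temperature. If both are poor, I will try more time, then more antibody, and look for binding as a band shift on a native gel before calling it non-reactive. I am adding the warm tubes to the draft now.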